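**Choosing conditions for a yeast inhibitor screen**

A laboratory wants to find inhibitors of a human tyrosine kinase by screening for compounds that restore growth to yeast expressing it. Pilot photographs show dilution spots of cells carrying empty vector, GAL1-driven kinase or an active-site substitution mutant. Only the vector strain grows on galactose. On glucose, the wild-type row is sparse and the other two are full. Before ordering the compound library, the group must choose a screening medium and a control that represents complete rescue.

A rescue screen requires conditions in which losing catalytic activity restores growth. The mutant approximates a strongly inhibited enzyme, so choose the medium where it grows and wild type does not. Here that appears to be glucose.

Galactose is tempting because it gives the strongest inhibition. However, induction raises expression by orders of magnitude, so even a trace of activity may stop growth. If an active-site mutation cannot rescue the cells, a compound is unlikely to. Glucose repression is incomplete, and a few enzyme molecules can modify many targets, so the sparse row should not be written off as bad pipetting.

Establish the screening window as follows.

1. Grow several fresh, independent transformants in selective glucose medium, noting scarce or small wild-type colonies. Avoid raffinose, which relieves repression and can enrich suppressors that would resemble hits.
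2. Adjust cultures to an OD600 of 1.0 and prepare fivefold dilutions. Matched densities and replicates provide the assurance of equal loading.
3. Spot 4 µL of all three strains on selective glucose and galactose plates. Incubate at 30°C for three to five days.
4. Compare wild type with mutant, starting on glucose and referring to each plate's vector row. A gap of k steps represents about a 5^k-fold window.
5. Adopt the condition that separates them, with the mutant as the rescue control, and confirm the window in the screening format.

If both grow normally on glucose on repetition, use galactose provided it separates them. If it stops both, try intermediate expression from a titratable promoter. If both fail on glucose, lower the copy number or promoter strength.

Evidence for this behavior is qualitative and limited to a few glycosyltransferases, and the abundant mutant could be harmful without catalysis. Confirm its production after brief induction, then assay it in vitro or add a second active-site substitution. Recovery on galactose at similar protein levels would implicate residual activity.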